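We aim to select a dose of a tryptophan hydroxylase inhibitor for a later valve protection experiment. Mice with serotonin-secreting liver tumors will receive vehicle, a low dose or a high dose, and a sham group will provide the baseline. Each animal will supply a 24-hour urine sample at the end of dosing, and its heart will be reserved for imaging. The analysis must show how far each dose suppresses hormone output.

Suppression will be judged from unconjugated serotonin and creatinine measured in each collection. We will calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and compare each dose with vehicle. Urinary 5-HIAA will serve only as supporting data, because untreated tumor-bearing mice can have nearly normal values despite valve remodeling, leaving little tumor-driven excess for a drug to remove.

This readout is unproven for dose selection, and findings from different laboratories conflict. Before dosing begins, we will therefore confirm which of the two markers distinguishes untreated tumor-bearing mice from shams.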